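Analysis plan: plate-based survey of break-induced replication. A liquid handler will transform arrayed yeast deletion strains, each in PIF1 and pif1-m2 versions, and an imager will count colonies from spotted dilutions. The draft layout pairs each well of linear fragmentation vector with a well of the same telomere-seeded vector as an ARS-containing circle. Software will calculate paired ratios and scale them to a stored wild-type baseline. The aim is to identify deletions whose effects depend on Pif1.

Replace the circle in every control well, including wild type, with a CEN/ARS plasmid that has the same marker and no telomeric DNA. A seeded circle can yield nothing in pif1-m2 despite needing no repair. The software would then discard those strains as failed transformations, or assign inflated efficiencies wherever a few colonies appeared. Larger spots cannot be relied on to correct this.

Paired wells will draw on one competent preparation and receive equal DNA masses. Each count will be divided by the fraction spotted, and efficiency will be the corrected linear count divided by the corrected seed-free count. Raw control counts will be reviewed by genotype first. Comparisons will use at least three independent runs.

The stored baseline will be retired and wild type measured in each run, because a control with a higher yield lowers all efficiencies.

Evidence for the incompatibility is limited to one vector in S288C, and the mechanism is unconfirmed. A pilot of both circles in the parental strains will check it and set dilutions, with the seeded pif1-m2 transformation plated whole.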